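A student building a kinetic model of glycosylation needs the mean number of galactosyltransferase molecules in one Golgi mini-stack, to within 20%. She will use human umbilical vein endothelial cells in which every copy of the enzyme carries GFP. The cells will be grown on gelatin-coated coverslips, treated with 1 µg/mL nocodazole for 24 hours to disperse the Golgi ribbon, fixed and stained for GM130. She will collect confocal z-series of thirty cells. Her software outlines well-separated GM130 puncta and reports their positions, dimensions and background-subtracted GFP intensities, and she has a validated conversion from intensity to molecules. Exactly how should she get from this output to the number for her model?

The conversion gives molecules per punctum, whereas the model needs molecules per mini-stack, so the calculation depends on how those two objects are related. The counting itself is sound. Every enzyme carries GFP, background is subtracted, and the calibration is validated. Thirty cells should supply thousands of puncta, making sampling error modest even with the cell as the independent unit.

Twenty-four hours of nocodazole is ample for dispersal, but loss of the ribbon does not guarantee that every fragment is a single stack. Stacks roughly half a micrometre to a micrometre across could remain linked or lie side by side within one confocal outline, although results on such pairing differ between laboratories. Choosing well-separated puncta excludes crowding between outlines without revealing what is inside each. If a fraction f are pairs, the simple mean is too high by a factor of 1 + f, so one pair in five consumes the whole tolerance. A median would also be pulled upwards, and more cells would not help.

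The output contains information to separate these cases. Pairs should carry about twice the signal of singles and tend to be longer at a similar width. A size cutoff alone would discard large singles and retain pairs lying along the optical axis, so intensity and dimensions are better fitted together. Expression differences between cells could blur the classes, which calls for a separate intensity scale for each cell.

Finally, GM130 marks the cis face while the enzyme lies towards the trans face. The offset is comparable to the lateral resolution, so a tight outline could clip real signal.

She should convert integrated GFP to molecules, using outlines wide enough to include the trans side. Because puncta may contain several stacks, she should fit intensity and length as a mixture of singles, doubles and higher multiples, scaled per cell. The model's number is the single-stack mean, averaged across the thirty cells, with a confidence interval from resampling cells. Accuracy within 20% is plausible, but remains unproven if the classes overlap heavily.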